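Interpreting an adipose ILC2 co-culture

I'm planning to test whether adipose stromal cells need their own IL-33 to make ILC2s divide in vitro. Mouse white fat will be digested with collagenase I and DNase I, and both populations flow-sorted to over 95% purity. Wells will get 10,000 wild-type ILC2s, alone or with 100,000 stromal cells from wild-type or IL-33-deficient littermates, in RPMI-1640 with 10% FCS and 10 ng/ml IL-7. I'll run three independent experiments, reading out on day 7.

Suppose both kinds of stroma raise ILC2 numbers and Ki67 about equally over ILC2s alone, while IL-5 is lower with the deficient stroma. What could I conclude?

The straightforward reading is that stroma drives ILC2 division without needing its own IL-33, while that IL-33 contributes to IL-5 output. Could wild-type stromal cells carried over with the ILC2s supply the missing cytokine? At over 95% purity, they would number at most about 500, against 100,000 added cells. They would also be present in the ILC2-only wells, as would IL-7, and the lower IL-5 indicates that removing stromal IL-33 had a functional effect. Carryover is therefore an unlikely explanation for equal growth.

You can conclude that, in these IL-7-supplemented cultures, stromal IL-33 is dispensable for the proliferative boost but is needed for full IL-5 production.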